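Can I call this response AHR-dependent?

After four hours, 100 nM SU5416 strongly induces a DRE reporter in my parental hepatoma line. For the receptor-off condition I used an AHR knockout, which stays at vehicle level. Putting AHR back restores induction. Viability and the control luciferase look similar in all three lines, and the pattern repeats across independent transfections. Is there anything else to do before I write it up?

Yes, you can call it AHR-dependent. The known trouble with SU5416 arises when people use CH223191 to switch the receptor off. That antagonist can leave most of the response intact, making it look AHR-independent. You removed the receptor genetically, so antagonist selectivity cannot affect your result. Loss and rescue mean what they usually mean. Plot each line against its own vehicle, with confidence intervals, and write it up. Experience with that antagonist varies among labs, so check it against SU5416 in your cells if you ever adopt it.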